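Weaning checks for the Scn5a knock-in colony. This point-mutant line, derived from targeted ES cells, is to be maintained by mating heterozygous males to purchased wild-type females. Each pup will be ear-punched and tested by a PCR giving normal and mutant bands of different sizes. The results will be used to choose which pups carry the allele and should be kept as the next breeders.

Use the ordinary PCR. A knock-in chromosome can retain a normal copy in a large tandem duplication, which matters when someone claims replacement, counts normal copies or separates homozygotes from heterozygotes. This procedure only identifies carriers, and every mother is wild type. The mutant band marks a carrier whether or not normal sequence lies beside it, so no dosage measurement is needed.

1. Confirm the parents on the cage card and give each pup a unique mark. Results are useful only if they can be traced to the right animal and mating.

2. Take an ear punch into a labeled tube, cleaning the tool between pups. Tissue carried over from a carrier can make its littermate appear positive.

3. Prepare DNA by the standard lysis procedure, keeping the samples away from amplified products. Even a trace of an earlier reaction can produce a false band.

4. Run the colony PCR alongside a known carrier, a wild type and a water blank. These show that the mutant product amplifies, that it is specific and that the reagents are clean.

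5. Separate the products on a gel with a size ladder, and read the controls first. Repeat the run if any control is wrong, because the pups' lanes cannot then be trusted.

6. Check that each pup has the normal band. All of them inherit a normal allele from their mother, so its absence calls for a fresh extraction and another reaction.

7. Score pups with both bands as carriers and those with only the normal band as noncarriers. Expect about half to be carriers over several litters, although single litters will vary.

8. Enter the calls in the colony record, and keep carrier males to pair with the next wild-type females.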